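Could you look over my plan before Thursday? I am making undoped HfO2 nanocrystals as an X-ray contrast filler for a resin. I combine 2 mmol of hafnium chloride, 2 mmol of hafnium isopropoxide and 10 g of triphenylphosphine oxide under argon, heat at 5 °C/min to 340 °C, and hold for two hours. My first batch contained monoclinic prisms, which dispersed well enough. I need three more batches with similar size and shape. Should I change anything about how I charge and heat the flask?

Keep your present procedure. The way the flask is charged becomes decisive when the solvent is trioctylphosphine oxide and the goal is tetragonal hafnia. In that liquid, gradual heating gives monoclinic rods, so the premixed solids must go into solvent already at 340–390 °C.

You are using triphenylphosphine oxide. It gives monoclinic prisms either way, and adding the powder hot makes essentially no difference to their size or shape. You would be handling solids over a very hot flask for no benefit.

For each batch, weigh the precursors in the glovebox and combine them with the same 10 g of dry solvent. Stir under argon once the mixture melts, run your 5 °C/min program to 340 °C, and hold for two hours. Vent into the hood, since the vapors are flammable and corrosive. Cool and wash exactly as you did before.

Then compare each diffraction pattern with that of your first batch and measure a few hundred particles by TEM. Pool the batches once you have confirmed that they agree.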